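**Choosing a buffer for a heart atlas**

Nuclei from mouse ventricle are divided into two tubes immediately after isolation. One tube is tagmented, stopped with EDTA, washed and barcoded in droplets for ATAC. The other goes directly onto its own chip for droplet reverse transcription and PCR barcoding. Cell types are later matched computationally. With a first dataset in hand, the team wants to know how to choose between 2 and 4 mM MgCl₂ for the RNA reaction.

The decision rule follows from tracing where each read originates.

1. Let P be the number of ATAC reads inside peaks and B the number outside. The fraction of reads in peaks is FRiP = P/(P + B).

2. Suppose that later reactions contribute X additional reads, of which a small fraction q falls in peaks by chance. Then FRiP = (P + qX)/(P + B + X). Whenever q is below the original FRiP, increasing X lowers the ratio.

3. Ask when the RNA buffer can increase X. This happens when tagmented nuclei are lysed and reverse-transcribed in one droplet. The likely explanation is that magnesium revives residual Tn5, which cuts the released genome, while free adapters prime unwanted products. Such assays call for an unamplifiable decoy duplex and a 3′-blocked adapter complement alongside the higher magnesium.

4. Apply that condition to the heart samples. They were divided before tagmentation, so the RNA droplets contain neither Tn5 nor its adapters, and the ATAC nuclei never meet the RNA buffer. That buffer's contribution to X is zero at either concentration. FRiP drops out of the decision, and neither additive is needed.

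5. What remains is ordinary optimization of RNA yield. Divide the RNA portion of one preparation between 2 and 4 mM MgCl₂. Keep loading, enzymes and incubation identical. Keep nucleotides fixed as well, since they bind magnesium and change how much is available.

6. Downsample both libraries to the same reads per nucleus, because deeper sequencing alone uncovers more molecules. Within each major cell type, calculate R = (median UMIs at 4 mM)/(median UMIs at 2 mM).

7. Choose 4 mM if R is reproducibly above one and gene detection and mapping quality hold up. Otherwise, stay at 2 mM. Process the ATAC tube as before and continue with cell type matching.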